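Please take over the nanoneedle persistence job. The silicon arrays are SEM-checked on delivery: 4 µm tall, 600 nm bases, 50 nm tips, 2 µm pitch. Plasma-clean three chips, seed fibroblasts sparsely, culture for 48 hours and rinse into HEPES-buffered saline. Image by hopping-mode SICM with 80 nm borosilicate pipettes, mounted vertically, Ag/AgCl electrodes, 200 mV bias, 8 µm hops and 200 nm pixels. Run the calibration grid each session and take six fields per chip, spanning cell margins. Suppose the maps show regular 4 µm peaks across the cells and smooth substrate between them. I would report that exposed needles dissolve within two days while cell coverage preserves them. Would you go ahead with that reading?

The reading depends on whether a smooth map means the needles have gone. Dissolution is chemically plausible, because plasma cleaning leaves a wettable oxide that warm medium slowly attacks. Porous silicon could disappear within two days, but solid silicon with 600 nm bases probably would not, and delivery SEM says nothing about what survived cleaning and handling.

The 8 µm hops should clear 4 µm needles even with a thin cell on top, and a brief stay in HEPES saline is unlikely to remove them. Pixel spacing alone is not a sufficient explanation either. A 200 nm grid will often miss a 50 nm tip, but it samples each base about three times across, so I would expect at least stumps.

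The pipette worries me more, because it is also a stiff glass rod. SICM stops the approach when a surface obstructs current at the aperture. A tip narrower than that aperture obstructs little, and these flanks are only about four degrees from vertical, so the glass wall can strike a needle before the current falls enough. It could then slide past or snap the needle, and record the floor. A needle draped in membrane presents a broader, cushioned, insulating target that is much easier to detect. That difference could produce your pattern with no dissolution at all, and a calibration grid with broad, shallow steps would not reveal it.

I would hold the reading, since I think the risk of a probe artefact is substantial, and add two checks. First, scan a freshly plasma-cleaned, cell-free chip with identical settings to see whether bare needles register. Second, fix and critical-point dry the cultured chips for tilted SEM, comparing scanned and unscanned bare areas. Intact needles or fractures confined to scanned fields would implicate the probe, whereas erosion in unscanned areas, with needles surviving under cells, would support your interpretation.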